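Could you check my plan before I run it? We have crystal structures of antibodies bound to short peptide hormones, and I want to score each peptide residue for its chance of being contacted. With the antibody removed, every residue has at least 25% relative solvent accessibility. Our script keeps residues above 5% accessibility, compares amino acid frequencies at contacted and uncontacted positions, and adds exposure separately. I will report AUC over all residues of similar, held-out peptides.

Run the script as planned. An accessibility filter causes trouble when folded antigens are scored over all residues, because it strips surface-versus-core composition from the table, and a separate exposure term does not fully restore it. Your least exposed residue is at 25%, so there is no core and the cutoff removes nothing.

Within each training fold, add pseudocounts and compute log[p_contacted(a)/p_uncontacted(a)] for each amino acid a. Tune the exposure weight on that training data, keep related hormones in the same fold, and report the held-out AUC as you intended.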